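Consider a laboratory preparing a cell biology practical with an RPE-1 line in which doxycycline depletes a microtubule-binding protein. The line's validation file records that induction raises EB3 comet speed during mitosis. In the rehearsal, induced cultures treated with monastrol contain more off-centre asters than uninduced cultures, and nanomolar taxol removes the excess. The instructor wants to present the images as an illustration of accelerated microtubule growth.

The instructor can proceed. Taxol-sensitive asymmetry misleads when it is the sole evidence for direction, since it can follow the loss of either a promoter or an inhibitor of assembly. In this line, faster mitotic growth is already known from direct tracking. Students should therefore count asymmetric asters in each condition and describe the rescued increase as consistent with that acceleration. No further assay is required. Agreement between the two readouts is uneven across laboratories, so compare them afresh if you adapt the exercise to another line.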